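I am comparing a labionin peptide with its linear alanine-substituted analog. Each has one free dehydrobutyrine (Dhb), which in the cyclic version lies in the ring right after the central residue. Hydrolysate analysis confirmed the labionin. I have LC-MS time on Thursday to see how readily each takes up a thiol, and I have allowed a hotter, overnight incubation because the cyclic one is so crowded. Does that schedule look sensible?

Keep the conditions mild, because your cyclic peptide may well be the faster one. Despite the crowding, labionin can activate neighboring Dhb, probably through distortion, and forcing the reaction could erase the contrast.

Give both peptides (10 µM) 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Measure the +78.01 Da species as adduct/(adduct + unreacted) after one and five hours. Expect the cyclic form to end up mostly labeled and the linear form barely touched. Evidence is limited to one scaffold, so let your pair settle the ranking.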